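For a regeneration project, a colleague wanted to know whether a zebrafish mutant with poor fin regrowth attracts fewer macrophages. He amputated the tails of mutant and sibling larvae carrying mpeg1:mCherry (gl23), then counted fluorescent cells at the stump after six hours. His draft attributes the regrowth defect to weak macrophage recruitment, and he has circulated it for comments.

The conclusion is premature, because gl23 also lights up some neutrophils, and losing those would lower his count too. At this timepoint they can add roughly a third to the true macrophage number, although that size is uncertain. He should repeat the experiment with mpx:GFP (i114) crossed in and examine individual optical sections. Cells evenly filled with red and green go into the neutrophil total with the green-only cells. Only red cells lacking cytoplasm-wide green count as macrophages. He should compare those between genotypes and report each genotype's double-positive fraction.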